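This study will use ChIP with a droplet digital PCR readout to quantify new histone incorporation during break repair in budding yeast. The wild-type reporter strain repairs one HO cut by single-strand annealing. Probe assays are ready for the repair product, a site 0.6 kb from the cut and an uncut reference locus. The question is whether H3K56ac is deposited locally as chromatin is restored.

The amount of H3K56ac recovered by ChIP reflects deposition minus removal, however precisely the DNA is counted. At a repaired yeast break, removal by sirtuins appears to keep pace with deposition despite checkpoint activation. An untreated before-and-after comparison could therefore be negative even if deposition is extensive. Our primary comparison will be between time courses with and without sirtuin inhibition.

1. Each biological replicate will be divided into an untreated arm and an arm receiving 25 mM nicotinamide. Exposure will begin before reassembly and continue through all collections.
2. Cutting and repair will be quantified in each arm. Sampling will include an uncut baseline and be densest around the onset of product formation. A late endpoint will not serve as the primary outcome, because the increase is transient even under inhibition.
3. H3K56ac IP, H3 IP and input will come from a common chromatin sample. Copy concentrations at both loci will be corrected for dilution and input fraction.
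4. We will calculate R = (H3K56ac IP/input)/(H3 IP/input) and report R(t)/R(0). The loci will appear in separate panels to expose any global effect of nicotinamide.
5. Rad53 phosphorylation will be compared between arms to detect changes in checkpoint activation.

Local deposition with rapid deacetylation will be considered supported if the treated break shows a rise and decline, the untreated break shows no clear rise, and the reference shows nothing comparable. Reassembly will be scored independently from the loss and return of total H3.

If both arms are flat, we will check inhibitor activity by bulk H3K56ac immunoblot, test specificity with an rtt109 deletion, and consider whether transcription has raised the baseline.

Because prior evidence is limited, a pilot will set the sampling window and expected effect size. We will describe rapid removal as an inference, without assigning it a rate or a particular sirtuin.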